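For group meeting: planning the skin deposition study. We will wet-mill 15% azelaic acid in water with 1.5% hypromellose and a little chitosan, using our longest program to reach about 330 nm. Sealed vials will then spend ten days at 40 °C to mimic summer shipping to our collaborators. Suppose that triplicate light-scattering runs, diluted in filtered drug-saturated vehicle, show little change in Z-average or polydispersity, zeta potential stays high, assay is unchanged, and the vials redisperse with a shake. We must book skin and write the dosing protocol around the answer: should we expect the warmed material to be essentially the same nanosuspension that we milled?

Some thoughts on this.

The first concern is what the crystals do to one another in the vial. Azelaic acid dissolves in water at roughly 2 mg/mL at room temperature, which is high for a nanosuspension, and its solubility climbs steeply on warming. At 40 °C, material can therefore pass readily from small crystals to larger ones for ten days, and cooling will deposit more onto the survivors. Hypromellose may slow this growth, but chitosan's charge mainly prevents particles from sticking together and does little to stop transfer through solution.

The next issue is whether the supposed results exclude such growth. Saturated diluent largely removes the worry of dissolution during measurement. Unchanged assay argues against degradation, while high zeta potential and easy redispersion argue against flocculation and caking. None of these, however, shows how the drug mass is divided among sizes.

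That leaves the Z-average. Uniform, modest growth would shift it, but crystals that reach many micrometres are few, settle out of the beam and are poorly registered by dynamic light scattering. The instrument can keep reporting the remaining fines while their share of the dose shrinks. The longest milling program may also shed bead debris, which, along with polymer aggregates, could supply a steady submicron signal. Triplicates would reproduce the same blind spot. This matters for skin because coarse crystals dissolve more slowly and enter follicles less readily.

The warmed material should therefore not be assumed to be the same nanosuspension. Substantial coarsening seems more likely than not, although its extent cannot be predicted from these data. Before booking skin, compare shaken, undiluted fresh and warmed samples by polarized light microscopy, and assay the fraction of drug remaining in the submicron range after gentle centrifugation. Write the protocol around freshly milled material unless both comparisons agree.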